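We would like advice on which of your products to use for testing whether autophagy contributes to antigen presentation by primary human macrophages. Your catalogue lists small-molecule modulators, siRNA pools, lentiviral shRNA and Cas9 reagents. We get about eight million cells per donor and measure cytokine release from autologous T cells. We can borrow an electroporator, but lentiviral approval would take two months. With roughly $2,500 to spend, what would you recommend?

We recommend siRNA pools against ATG5 and ATG7, plus a non-targeting control. They need no viral approval and avoid drug carryover into your T cells.

Start with lipid transfection of differentiated macrophages at 25 to 50 nM, allowing two million cells per pool and two million untreated. After 72 to 96 hours, confirm protein loss and reduced LC3 flux using bafilomycin A1 (100 nM, two hours). Test at least three donors, including peptide-pulsed controls to distinguish processing from general stimulatory capacity. Reserve about half your budget for antibodies and cytokine assays.

If substantial flux remains, electroporate fresh monocytes with Cas9 ribonucleoproteins before differentiation, which usually gives deeper depletion but takes more optimisation. Small molecules are less specific and best kept as supporting evidence.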